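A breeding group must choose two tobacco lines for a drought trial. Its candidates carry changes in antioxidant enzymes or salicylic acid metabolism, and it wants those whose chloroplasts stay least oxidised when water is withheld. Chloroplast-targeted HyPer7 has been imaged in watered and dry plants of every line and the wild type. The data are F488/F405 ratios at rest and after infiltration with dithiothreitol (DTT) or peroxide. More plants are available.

**1. Why might scaling each line between its own DTT and peroxide ratios select the wrong lines?**

DTT can oxidise HyPer7 in plants with altered redox balance, so the supposed minimum may be too high. Suppose that two lines both rest at 1.2 and reach a maximum of 3.0. With a minimum of 0.8, one scores 18%. If DTT drives the other to 1.5, it scores −20% and wins through its faulty reference alone. Normal resting ratios do not rule this out.

**2. How should the endpoints be obtained?**

First, compare 10 mM DTT with mock infiltration at three minutes in every line, both watered and dry. Reject DTT wherever it does not lower the ratio, however stable the reading. This check matters most, and it must be done locally because the reversal is known only from limited work in one species.

Next, co-express chloroplast-targeted ascorbate peroxidase (APX) and verify its effect against a control without it. Never add DTT to this tissue, since the combination can raise the ratio. Rmin comes from the single treatment that reproducibly lowers the ratio most.

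Measure Rmax about three minutes after 10 mM peroxide, before the response fades, in tissue without added APX. Confirm saturation in each group with a 0.1–10 mM series.

**3. How should the lines then be ranked?**

Calculate 100 × (R − Rmin)/(Rmax − Rmin), which is an operational index and gives no peroxide concentration. If any line lacks a valid minimum, apply wild-type endpoints to all lines, matching sensor, leaf stage and imaging settings, and label the scale wild-type-referenced. If maxima differ between lines, rank by ratios relative to wild-type mock instead. Before choosing, confirm that mean resting ratios lie between the endpoints and that the winners' advantage is visible in the raw ratios.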